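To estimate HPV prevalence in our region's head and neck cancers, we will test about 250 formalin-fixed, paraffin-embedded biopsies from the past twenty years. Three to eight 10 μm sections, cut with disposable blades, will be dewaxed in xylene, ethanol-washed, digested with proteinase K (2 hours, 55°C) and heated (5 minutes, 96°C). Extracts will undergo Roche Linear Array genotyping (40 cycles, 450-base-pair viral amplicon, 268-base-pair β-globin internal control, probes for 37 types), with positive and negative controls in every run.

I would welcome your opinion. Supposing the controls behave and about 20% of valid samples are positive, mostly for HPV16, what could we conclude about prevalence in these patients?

You could conclude that about 20% of valid samples contain HPV DNA detectable by this assay, mostly HPV16. That is probably an underestimate of the true prevalence, possibly a substantial one.

The difficulty is the length of the viral target. Formalin crosslinks and fragments DNA, and the damage worsens during storage, so old blocks often yield mostly fragments of a few hundred base pairs or less. A short digestion and five minutes of heating will leave many crosslinks, and cannot mend breaks.

Would the internal control catch this? It would flag the worst samples, but it needs only 268 intact base pairs, whereas the virus needs 450. A moderately degraded, HPV-positive tumour can therefore pass for β-globin and be scored as a valid negative. High viral copy numbers will rescue some cases, but low-copy tumours will be missed. Run controls made from good DNA cannot reveal the loss. Because older blocks will tend to fare worse, the assay could also create or exaggerate a rise in prevalence over the twenty years, and your data would not tell you how many cases were missed.

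I would use a short-amplicon assay, such as SPF10 (about 65 base pairs) or E6/E7 qPCR, with a human control of similar length. At a minimum, retest all negative and invalid samples that way. To estimate HPV-driven cancer, add E6/E7 RNA detection or, for oropharyngeal tumours, p16 staining.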